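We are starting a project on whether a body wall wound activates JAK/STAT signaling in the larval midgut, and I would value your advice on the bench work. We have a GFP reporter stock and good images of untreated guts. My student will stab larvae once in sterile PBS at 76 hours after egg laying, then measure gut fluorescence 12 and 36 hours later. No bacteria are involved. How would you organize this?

The change that matters most is to replace the PBS with mineral oil. In buffer, internal pressure regularly drives the gut and fat body out through the stab wound. That would reduce your yield and could leave you imaging directly damaged guts. A steady hand and a sharp needle will not reliably prevent it.

Have your student immerse the larvae in a 50 µL oil pool on roughly eight layers of parafilm. The wound should be lateral, in abdominal segment 7 or 8, made with a tungsten needle about 1 µm across at the tip. The larvae then stay in the oil for ten minutes on ice before going onto fresh food. Unwounded siblings for each time point need identical oil and cold exposure. Exclude any larva with escaped tissue, and image wounded animals only when a dark clot marks the site.

Begin with a practice batch, because this advice reflects experience at the bench and comes without measured rates. Tally protrusions after the cold hold and survivors the following day. If protrusions are frequent, make sure the site is submerged, then review stabbing depth.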